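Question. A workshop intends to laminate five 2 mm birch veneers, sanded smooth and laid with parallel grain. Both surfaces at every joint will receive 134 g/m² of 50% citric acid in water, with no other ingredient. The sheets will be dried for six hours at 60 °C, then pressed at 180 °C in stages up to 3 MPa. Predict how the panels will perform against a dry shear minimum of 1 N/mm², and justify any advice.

Model answer. Roughness is the obvious threat to a veneer joint, but these sheets are sanded smooth. The less obvious issue is that a reactive surface treatment is being applied as though it were a conventional adhesive. Where the substrate supplies the bonding material, adding more reagent need not add more bond, and an application rule has to be established for that system.

Citric acid bonds by esterifying the wood's lignin and carbohydrates. In poplar, two fully coated faces delaminate badly, whereas a coated face bonds well to bare wood. Obstructed contact, extra steam and damage to the wood are all untested explanations. The birch joints have the same double coating, so they may separate or miss the minimum, and birch could be wrongly dismissed as unbondable. This is only a suspicion, since the poplar evidence is qualitative and birch is denser.

The workshop should start with one coated face per joint, spraying 134 g/m² on the tops of the lower four sheets and leaving all other surfaces untreated. Alongside these, it should press replicate panels with 67 g/m² of solution on each mating face, and with 134 on each, keeping drying and pressing identical. Inspecting cut edges and testing dry shear should show whether birch also needs a bare face, and whether any harm follows placement or quantity.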